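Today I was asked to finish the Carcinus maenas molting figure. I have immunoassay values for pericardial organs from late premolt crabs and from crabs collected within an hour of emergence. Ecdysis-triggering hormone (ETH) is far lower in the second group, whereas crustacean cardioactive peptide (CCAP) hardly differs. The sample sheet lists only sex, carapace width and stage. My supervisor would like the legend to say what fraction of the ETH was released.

Nothing here tells me whether the anterior and posterior bars were recovered. They carry most of the ETH and are easily lost from fragile molting organs, which alone can imitate about 95% depletion. Steady CCAP cannot reassure me, because it occurs throughout the organ and a useful control must share ETH's location.

My legend will give recovered amounts without a fraction and say that stage-dependent tissue loss could explain them. To learn whether stores really fall, I will score fresh organs for both bars before extraction and compare only complete ones.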